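Sample preparation can erase fragile associations while sparing the robust ones that we use to judge it.

Antibody capture from purified yeast DNA can miss RNA–DNA hybrids at newly activated genes, although a constantly active control gene gives a good signal. The new hybrids probably come apart during extraction and digestion.

Similarly, a protein seen in granules inside mildly heated yeast can be missing when the granules are spun down, although standard markers are recovered. It probably detaches as the cells are broken open.

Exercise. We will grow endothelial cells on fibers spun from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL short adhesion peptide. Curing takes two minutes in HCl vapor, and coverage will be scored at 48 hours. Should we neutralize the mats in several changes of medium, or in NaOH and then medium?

Solution. Again something insecure must outlast processing beside something durable. The fibers correspond to the reassuring controls, and the peptide to the vanished signal. With medium first, it leaches away, cells attach as poorly as on plain PVA, and the peptide is wrongly judged useless.

Both yeast remedies start by crosslinking the cells, with the hybrids then captured through a tagged enzyme that binds them, but the glutaraldehyde cure here protects only the fibers. Keeping the peptide takes strong base before any wash, an unexplained effect that makes separate coupling unnecessary. Choose the second route. Put dry, cured mats directly into 1 M NaOH (corrosive) for 12 hours at room temperature, and then wash with medium until it holds its original pH.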